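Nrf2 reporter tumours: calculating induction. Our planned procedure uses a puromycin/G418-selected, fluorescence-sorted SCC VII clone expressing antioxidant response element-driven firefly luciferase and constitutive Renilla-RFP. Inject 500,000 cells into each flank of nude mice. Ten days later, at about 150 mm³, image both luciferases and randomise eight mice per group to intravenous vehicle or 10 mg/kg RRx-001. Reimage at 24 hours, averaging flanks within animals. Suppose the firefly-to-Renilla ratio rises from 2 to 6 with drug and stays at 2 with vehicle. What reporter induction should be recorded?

A cell in one of these tumours has passed through selection, sorting, injection and ten days of growth, so it might behave differently from the parental line. That could affect how widely the result applies. However, both groups carry the same clone, are randomised after tumours have formed, and are compared with their own baselines. Clonal peculiarities therefore cannot create the difference between drug and vehicle.

After dosing, the cell meets electrophilic and oxidative stress. Keap1 is modified, Nrf2 accumulates, and firefly luciferase is made over the following hours. Because that enzyme turns over within hours, the 24-hour image reflects recent activity and may miss the peak. The cell also experiences anaesthesia and substrate delivery during imaging, but these are too brief to drive much new expression, and the steady vehicle ratio shows that handling and another day of growth have little net effect.

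RRx-001 could also alter perfusion or kill some cells, raising the ratio by lowering its denominator. To explain the whole result, Renilla output would have to fall to a third relative to firefly without any change in promoter activity. Both enzymes occupy the same cells and need oxygen and a blood-borne substrate, so much of any loss should be shared. The cancellation is imperfect because the substrates differ, but firefly also requires ATP, so energetic injury would tend to understate induction. A threefold artefact is unlikely, and the raw signals already collected would reveal a marked Renilla collapse.

The result to record is a threefold induction of Renilla-normalised antioxidant response element reporter activity at 24 hours after 10 mg/kg RRx-001. This is (6/2)/(2/2) = 3, or a 200% increase relative to vehicle, with eight mice per group as the experimental units.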